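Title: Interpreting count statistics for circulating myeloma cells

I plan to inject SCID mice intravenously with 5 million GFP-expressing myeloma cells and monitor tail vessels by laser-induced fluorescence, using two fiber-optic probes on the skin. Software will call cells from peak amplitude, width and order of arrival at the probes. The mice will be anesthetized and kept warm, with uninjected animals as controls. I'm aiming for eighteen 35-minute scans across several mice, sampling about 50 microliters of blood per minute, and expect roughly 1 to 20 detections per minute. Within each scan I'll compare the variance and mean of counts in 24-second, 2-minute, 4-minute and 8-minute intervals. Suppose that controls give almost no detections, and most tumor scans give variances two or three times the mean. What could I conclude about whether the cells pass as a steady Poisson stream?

A steady Poisson stream has a variance equal to its mean at every interval length. At 1 to 20 detections per minute, the expected counts are 0.4 to 8 in 24 seconds and 8 to 160 in 8 minutes. A scan supplies about 87, 17, 8 and 4 intervals at the four lengths. Chance alone would double the variance in roughly one scan in ten at 8 minutes, one in a hundred at 2 minutes and almost never at 24 seconds. It cannot explain an excess in most of eighteen scans.

Detection could distort the counts. Transits lasting a fraction of a second are short beside average gaps of 3 to 60 seconds, so saturation should be minor and would lower the variance. Doubling the ratio by duplicate calls would require something like counting every cell twice, which matching between probes makes unlikely. Recirculation is also too small: 8 minutes samples 0.4 ml of roughly 2 ml of blood, so repeat visits would add only about 0.2 to the ratio.

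Changes in rate are more consequential. Injected cells leave the circulation, especially soon after injection, and tail flow can vary despite warming. The ratio is approximately one plus the mean count times the squared coefficient of variation of the rate. At 10 detections per minute, doubling it requires about 50% variation between 24-second intervals, but only 11% between 8-minute intervals. Modest drift could therefore explain the longer intervals, although it is itself a departure from steadiness.

The supported conclusion is that the detected cells do not pass as a constant-rate Poisson stream, and counts fluctuate with roughly 1.4 to 1.7 times the predicted standard deviation. This does not establish clustering or bursts of release, since independent cells arriving at a changing rate would also produce it. Plotting the rate through each scan and recalculating after removing trends would show how much is due to clearance or slow drift.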